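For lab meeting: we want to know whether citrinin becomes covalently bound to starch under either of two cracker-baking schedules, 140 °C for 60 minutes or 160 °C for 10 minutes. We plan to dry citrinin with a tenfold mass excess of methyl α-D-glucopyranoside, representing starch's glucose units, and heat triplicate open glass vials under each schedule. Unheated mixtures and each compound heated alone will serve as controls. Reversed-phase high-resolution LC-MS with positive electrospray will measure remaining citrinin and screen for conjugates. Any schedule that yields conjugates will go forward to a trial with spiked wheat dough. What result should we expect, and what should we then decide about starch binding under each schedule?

Your model has reasonable chemistry behind it. Methyl glucoside offers starch-like hydroxyls with the anomeric position blocked, and citrinin has a carboxyl group that could esterify them, although decarboxylation will compete. Loss of citrinin alone would not show binding, but your citrinin-only vials help account for degradation. Electrospray clusters could mimic conjugates, but retention times and the unheated mixtures should expose those. A new peak with a suitable exact mass, found only in heated mixtures, would be credible.

The harder question is what an empty chromatogram would mean. As I recall, methyl glucoside melts near 168 °C and citrinin melts with decomposition near 175 °C, so both schedules sit below the pure compounds' melting points. The dried mixture may soften earlier or be partly amorphous, allowing reaction, but it could also remain as separate crystals with little molecular contact. A vial will also spend part of a ten-minute bake just warming up. You could therefore get a reproducible negative because of the sample's physical state.

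Dough behaves differently. It starts wet, letting citrinin move among starch chains, stays near 100 °C internally while water evaporates, and then develops hot, dry surfaces. Water also promotes citrinin's decomposition at lower temperatures, changing which species are available to react. Your open, dry vials skip that history, so they could miss binding or rank the schedules wrongly. A false positive would be caught in the dough trial, whereas your rule would discard a false negative untested.

I would tentatively expect considerable surviving citrinin and small amounts of conjugate at most, possibly none under one or both schedules. A positive would show that the linkage is feasible, but treating a negative as evidence against starch binding carries a serious risk of error. Take both schedules into spiked dough regardless, using the vials to identify candidate products, and digest the baked starch enzymatically so that bound forms can reach the LC-MS. Decide about each schedule from those crackers.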